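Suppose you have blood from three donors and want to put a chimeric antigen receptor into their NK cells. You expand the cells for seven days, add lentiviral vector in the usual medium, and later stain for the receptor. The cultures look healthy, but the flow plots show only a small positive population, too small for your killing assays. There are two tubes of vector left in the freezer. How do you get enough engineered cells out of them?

Most of you would raise the dose or buy an enhancer. But extra vector pays back far less than proportionally, and both choices leave the medium at about 0.8 centipoise. Bring it to 3 centipoise with methylcellulose and you can expect around five times the transduction, more than the usual enhancers deliver. Perhaps the vector stays in contact with its receptor longer, although that is unproven.

First, check your envelope. You want baboon endogenous virus envelope, or BaEV, because NK cells have plenty of its receptors. They have little receptor for VSV-G, and thickening will hardly help that vector. Titre on NK cells, too, since HEK293T cells flatter VSV-G and undersell BaEV.

Next, make 3% methylcellulose, roughly 56 kilodaltons, in basal medium. You must calibrate it, because grades differ and viscosity climbs nonlinearly. Time dilutions from 0.1 to 0.8% through a capillary viscometer at 37°C. Divide each time by water's time and multiply by 0.69 to get approximate centipoise. Plot log viscosity against concentration and read off the concentration giving 3. Go thicker and you start losing the benefit.

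Your stock volume is final volume times that percentage, divided by three. Remember that final volume includes the liquid carrying your cells and vector.

In a 96-well plate, combine 100,000 expanded cells, vector, medium, stock and 100 units per millilitre of IL-2, making about 200 microlitres per well. Leave out enhancers, which contribute nothing further. After 24 hours, wash in warm medium and keep culturing. A second day buys you nothing.

Harm to the cells isn't expected, but the evidence is small-scale and in vitro. So split each donor between plain medium and several viscosities near 3, then lower the dose, since saturation conceals gains. Around day nine, once carried-over protein has faded, measure viability, percentage positive, live positive cell numbers and killing. If nothing improves, check envelope receptor expression and your actual viscosity.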